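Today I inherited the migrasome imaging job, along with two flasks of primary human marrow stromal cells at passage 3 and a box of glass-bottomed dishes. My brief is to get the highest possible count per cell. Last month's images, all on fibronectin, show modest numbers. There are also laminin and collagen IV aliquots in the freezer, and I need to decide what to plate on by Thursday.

My instinct is to pick whatever they crawl on best. But these cells needn't travel to make migrasomes, since a retracting edge also leaves them behind. That makes migration a poor guide to yield. Poly-L-lysine is likely to beat all three matrix proteins, probably because fibres stay stuck more firmly. I'll coat with it at 5 µg/cm², fix at 24 hours and count right around each cell. The ranking isn't widely confirmed, so I'll run matching fibronectin dishes and see whether the median counts favour it in three independent platings.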